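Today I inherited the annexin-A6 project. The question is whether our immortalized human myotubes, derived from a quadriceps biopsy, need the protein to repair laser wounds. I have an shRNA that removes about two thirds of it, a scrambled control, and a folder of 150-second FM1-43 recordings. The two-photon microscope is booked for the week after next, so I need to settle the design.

With some annexin left, I might be unable to call half those traces. I need to know what becomes of each cell. I will use gridded dishes, photograph and number my targets, and return an hour after wounding. My readout will be missing targets over all targets, compared with scrambled. I also need myotubes to form, and early knockdown may stop fusion, so I will transduce eight hours into differentiation. Others have had mixed results, so I will check that uninjured neighbors hold on and that the cells remaining are alive.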